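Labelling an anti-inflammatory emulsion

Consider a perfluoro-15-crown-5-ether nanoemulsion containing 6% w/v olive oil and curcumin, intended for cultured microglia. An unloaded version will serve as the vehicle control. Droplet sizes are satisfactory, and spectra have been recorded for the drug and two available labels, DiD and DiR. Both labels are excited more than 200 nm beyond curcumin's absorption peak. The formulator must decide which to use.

A quick decision from the spectra would rate both labels equally suitable, and could later turn a dim formulation into an apparent uptake defect. Expect curcumin to lower DiD's signal while leaving DiR's essentially intact. Drug and label share a thin oily layer at roughly ten times their nominal concentrations, where interactions need no spectral overlap. The mechanism is unknown and the evidence sparse, so begin with DiR and verify it.

For each label, prepare loaded and unloaded emulsions with identical oil, cosolvent and processing. Matching the oil matters because extra oil itself brightens DiD. Resuspend, then read triplicates neat and in twofold water dilutions to 1:16 at fixed gain, using 644/665 nm for DiD and 750/780 nm for DiR. At each dilution, calculate R = (loaded − blank)/(unloaded − blank).

Adopt a label whose R is 1 within the variation among independent batches, or else calibrate the formulations separately. A straight dilution curve offers no reassurance, because water separates the droplets while leaving their contents crowded together.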